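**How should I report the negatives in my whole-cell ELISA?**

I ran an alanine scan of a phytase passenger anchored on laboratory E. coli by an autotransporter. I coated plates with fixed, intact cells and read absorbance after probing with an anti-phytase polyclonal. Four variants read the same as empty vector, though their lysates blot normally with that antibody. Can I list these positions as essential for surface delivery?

For now, list them as "not detected by this antibody". A plate reader depends on accessible epitopes just as a microscope does. One substitution can eliminate polyclonal binding to an exported passenger, apparently by changing its fold, while the denatured protein still blots normally. How common this is remains unknown, so check all four.

The most useful check is proteinase K treatment of unfixed cells. Start at 20 µg/mL, 10^9 cells/mL and 37°C, and choose a time at which wild-type phytase disappears but a protease-sensitive periplasmic protein survives. Stop the digest and blot next to untreated cells. A variant that disappears too was on the surface.

Back this up with triple FLAG near the passenger's C terminus, clear of the mutations. Confirm unchanged expression and probe intact cells for tag and phytase, with tagged wild-type, untagged and export-defective controls in one strain. Empty supernatants tell you nothing about an anchored passenger.

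Call a variant defective only if it is tag-negative, protected in intact cells and digested in permeabilized ones. Report mixed results as unresolved.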